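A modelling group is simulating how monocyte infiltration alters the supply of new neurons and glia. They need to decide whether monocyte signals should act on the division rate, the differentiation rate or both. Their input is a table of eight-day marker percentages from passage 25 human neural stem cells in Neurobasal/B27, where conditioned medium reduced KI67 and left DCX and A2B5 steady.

Most people would set the differentiation effect to zero. However, roughly speaking, observed change = signal strength × culture responsiveness, and responsiveness differs by marker. Neurobasal/B27 can bring it near zero for DCX and A2B5 while sparing KI67, and extended passaging can do so for A2B5. A zero product therefore cannot establish a zero signal.

Leave that parameter open. Remeasure below passage 10 in KnockOut DMEM/F-12 plus 2% B27, alongside the original base, with one conditioned batch, matched blanks and a known inducer. Simulate both estimates, since the evidence is preliminary and neither medium establishes behaviour in vivo.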